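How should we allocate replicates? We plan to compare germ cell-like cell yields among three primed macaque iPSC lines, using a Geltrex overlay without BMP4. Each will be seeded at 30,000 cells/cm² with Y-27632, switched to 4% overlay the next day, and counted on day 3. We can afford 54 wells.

All your replicates would share the same delay before induction. If cells are receptive to a cue for only a short period, repetition just misses that period more times.

With human cells, an overlay about 2 hours after seeding gives germ cell-like and amnion-like cells, whereas one at 24 hours gives epiblast-like or amniotic cysts alone. The mechanism is unknown, so I can only suspect the same in macaques. If it holds, all three lines would score zero and look equally incapable.

Spend 18 wells first on overlays at 2, 12 and 24 hours, in duplicate for each line. Count TFAP2C/SOX17/NANOG-positive cells as a fraction of all cells on day 3. If a timing works, use it for four independent runs with triplicate wells. In both early conditions, include 10 µM Y-27632 in the first 4% overlay, and withdraw it 24 hours after seeding.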